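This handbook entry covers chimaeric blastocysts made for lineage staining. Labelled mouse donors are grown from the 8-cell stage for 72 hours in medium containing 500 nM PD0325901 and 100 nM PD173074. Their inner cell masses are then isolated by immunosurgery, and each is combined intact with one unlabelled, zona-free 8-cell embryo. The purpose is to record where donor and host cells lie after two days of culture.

Pair these inner cell masses with their hosts in any orientation. Direction matters when a late donor carries a sorted primitive endoderm layer, which must touch the blastomeres because it otherwise remains outside and displaces trophectoderm. Here, the MEK and FGF receptor inhibitors prevent that endoderm from forming, so the donor consists of epiblast alone.

1. Wash the isolated inner cell masses in M2 to limit inhibitor carryover, since the host needs to make endoderm.
2. Move each one with its host into M2 containing 300 µg/ml phytohaemagglutinin, which helps them adhere.
3. Nudge them together wherever they meet. Every side presents epiblast, so turning them under fluorescence adds nothing.
4. Rinse in M2 to remove the lectin, and culture pairs individually in inhibitor-free KSOM under oil so that neighbours cannot fuse.
5. Fix at 48 hours and stain for CDX2 and lineage markers. Expect host trophectoderm to enclose the donor epiblast, with the host also supplying primitive endoderm.

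This procedure suits a blastocyst endpoint. Development to term is untested with these donors and would need checking by embryo transfer.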